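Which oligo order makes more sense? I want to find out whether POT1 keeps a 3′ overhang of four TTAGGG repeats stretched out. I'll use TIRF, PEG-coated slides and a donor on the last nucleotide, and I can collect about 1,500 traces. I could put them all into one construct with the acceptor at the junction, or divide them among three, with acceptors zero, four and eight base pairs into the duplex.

Best answer. You are hoping to show that something never comes near an object by monitoring spots on that object. Being far from one spot leaves an end free to be close to another, and watching for longer does nothing to widen your coverage.

Your object is the duplex. With POT1 bound, the tip can get closer to a position several base pairs in than it gets to the junction. You may still see spikes with a junction dye, but expect them to understate the movement. A large, tidy low-FRET peak could then persuade you that the tail stays stretched.

So order the three. Low tip-to-junction FRET, however persistent, leaves looping open, and a small relocation of the acceptor can turn modest blips into obvious excursions. Collect about 500 traces per construct under matching conditions, with frames no longer than 100 ms, and get bare and bound baselines for each. Go through the molecules individually, since the spikes last under a second and appear in only a minority. Report the fraction that move, then compare the FRET distributions of those molecules across your three positions.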